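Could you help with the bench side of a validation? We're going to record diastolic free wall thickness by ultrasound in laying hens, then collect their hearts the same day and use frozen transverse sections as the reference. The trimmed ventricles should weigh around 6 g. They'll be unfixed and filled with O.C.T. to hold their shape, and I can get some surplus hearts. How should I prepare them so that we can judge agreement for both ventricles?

Most people would first inject one predicted stroke volume, hoping to match the living heart on the scan. That fill can rupture the right wall as the specimen freezes, leaving you without a reference on that side. I would proceed as follows.

Rinse in 0.9% NaCl and arrest in diastole with cold, high-potassium solution. Remove fat, atria and outflow tract within six hours of death, then blot and weigh. Give each ventricle half its predicted stroke volume, which comes to 0.0875 × M^1.05 mL for M grams, or about 0.57 mL for your 6 g hearts.

Begin with the surplus ones, because your hearts are somewhat heavier than those in which this fill is known to work. Check the right wall going into the freezer and again on the cut face. If you find tears, try less medium, and review the dissection too if they precede freezing. Settle on one fraction that preserves the walls and shows the cavities.

Freeze the study hearts aligned on the long axis and photograph them, with a scale, at 500 micrometre steps. In the last two sections toward the apex that show the right atrioventricular valve, average ten readings per free wall, and pair the means with each hen's scan.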